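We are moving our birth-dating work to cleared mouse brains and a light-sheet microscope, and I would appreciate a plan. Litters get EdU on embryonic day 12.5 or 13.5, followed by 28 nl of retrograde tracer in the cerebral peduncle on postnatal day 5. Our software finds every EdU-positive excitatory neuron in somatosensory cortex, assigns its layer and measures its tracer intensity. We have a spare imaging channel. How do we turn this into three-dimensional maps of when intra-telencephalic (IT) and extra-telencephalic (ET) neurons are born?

The usual pipeline would threshold the peduncle signal and call every negative cell IT, but that confuses failure to take up tracer with identity. Your injection will label mainly E13.5-born neurons and hardly any from E12.5. Those older cells lack callosal labeling as well, so your map would show a false early wave of IT production and could invert the birth order. Imaging every cell cannot correct an error made at injection.

Give the spare channel to a positive IT label.

1. Add E14.5 litters, counting the plug morning as E0.5. Otherwise you will miss most layer 5 IT neurons and around half of those in layer 6.
2. On postnatal day 5, saturate the corpus callosum with 0.5% fluorescent cholera toxin B. Many IT axons there are later pruned, and injections into cortex reach only some of them.
3. Work opposite the hemisphere you will map. Start 0.5 mm lateral, at 1.0 and 1.4 mm behind bregma. Distribute about 460 nl per site between 1.05 and 1.35 mm deep, at up to about 9 nl per second.
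4. In pilots, confirm that the deposit is confined to the tract after two hours and that fluorescence survives clearing.
5. Retain the peduncle injection, on the mapped side, in a subset. Collect brains on day 10.
6. Require callosal signal in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. Reject underfilled brains, which exaggerate ET numbers. The two tracers should almost never coincide, and CTIP2-positive cells should be largely free of callosal signal.
7. Map the IT fraction as callosal-positive EdU neurons divided by all excitatory EdU neurons, by layer and birth date. Call the deep-layer remainder presumptive ET.

In dual-traced brains, give doubly negative cells their own category and check them with TLE4 staining. Their identity is unsettled, and callosal filling may miss some deep IT neurons.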